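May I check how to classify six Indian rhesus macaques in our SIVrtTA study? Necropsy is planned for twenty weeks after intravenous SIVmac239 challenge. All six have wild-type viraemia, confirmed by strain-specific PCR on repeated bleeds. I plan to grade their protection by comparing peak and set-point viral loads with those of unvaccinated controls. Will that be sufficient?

Yes. Extra tissue testing matters when negative PCR and serology tempt you to claim sterilising immunity. Such animals can still have lymph node CD8+ responses to challenge-specific Nef, likely reflecting controlled or cleared infection, so their nodes and spleens need comparing with those of matched unchallenged vaccinees.

Your six all have confirmed wild-type viraemia, so you already know the challenge infected them. Finding traces of Nef would change nothing about their classification. Compare viral loads as planned, and assign partial protection to those that meet your predefined reduction.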